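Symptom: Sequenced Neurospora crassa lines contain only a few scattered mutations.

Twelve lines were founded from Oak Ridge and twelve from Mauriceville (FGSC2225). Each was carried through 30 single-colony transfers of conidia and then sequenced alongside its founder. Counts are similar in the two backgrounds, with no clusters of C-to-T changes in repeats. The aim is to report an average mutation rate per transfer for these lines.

Diagnosis: Sparse, scattered mutations are a warning when a genome has passed through a cross. There, repeat-induced point mutation (RIP) normally supplies most new changes, and averaging the largely RIP-deficient Mauriceville genome with a proficient partner roughly halves the proficient rate. These lines, however, were propagated through conidia, which are asexual spores. RIP does not operate in vegetative growth, so neither background should show its signature. The pattern is normal and gives no reason to exclude Mauriceville.

Action: Carry on with the standard calculation.

1. Call new mutations in each line against its own founder.
2. Correct the counts for the fraction of simulated mutations that your pipeline recovers.
3. Since the backgrounds agree, sum the corrected counts and divide by the total number of transfers, here 24 × 30 = 720.
4. Give a confidence interval that reflects variation among lines.

Label the result as a vegetative rate per genome per transfer. No test cross or check of RIP competence is needed.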